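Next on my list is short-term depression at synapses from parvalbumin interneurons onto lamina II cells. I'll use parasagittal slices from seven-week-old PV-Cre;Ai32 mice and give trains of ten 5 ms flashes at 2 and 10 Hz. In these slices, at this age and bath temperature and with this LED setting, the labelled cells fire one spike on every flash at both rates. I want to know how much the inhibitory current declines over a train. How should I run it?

I should go ahead with the ordinary 2 and 10 Hz trains. They would mislead me if the presynaptic cells skipped flashes, because lost spikes could pass for synaptic depression. Poor drive is a real problem in Nos1-CreER;Ai32 cells a week after tamoxifen, and in Nts-Cre and Bhlhe22-Cre cells given trains under modest light in unsliced cord. My cells, however, fire on every flash at the rates I need, in the very conditions I will use. Whatever makes populations differ, that settles it for this experiment, and I have no reason to delay or slow the trains.

First, I'll cut the slices as usual and keep the planned temperature, pulse width and LED setting.

Second, I'll voltage-clamp an unlabelled lamina II cell at a potential that gives a clear inhibitory current, let it stabilize, and note the series resistance.

Third, I'll identify responses with a short, steady latency, and centre the light on the interneuron cell bodies as I normally do.

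Fourth, I'll alternate the 2 and 10 Hz trains, leaving about thirty seconds between them for recovery, and collect around ten of each. I'll discard recordings in which the series resistance drifts substantially.

Fifth, I'll finish with tetrodotoxin plus 4-aminopyridine wherever I mean to call a connection monosynaptic. Those drugs change release, so all the train data must be collected beforehand.

Sixth, I'll average the sweeps at each rate, measure each current from the baseline just before it, and divide by the first amplitude. The second response over the first gives the paired-pulse ratio, and the mean of the last three over the first describes the late part of the train.

I'll report any decline as depression of the light-evoked synaptic response, and start recording with the next available mouse.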